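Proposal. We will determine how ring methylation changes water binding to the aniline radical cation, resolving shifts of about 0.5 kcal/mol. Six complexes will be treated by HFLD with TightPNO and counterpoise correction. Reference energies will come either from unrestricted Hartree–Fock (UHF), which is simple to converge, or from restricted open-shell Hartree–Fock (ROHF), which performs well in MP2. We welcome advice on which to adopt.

Review. Your case for the second option rests on its success in a different method. Rankings of starting points depend on what is added afterwards, so they need not survive a change of correlation treatment.

For this class of complex, the MP2 ranking reverses in HFLD, and the cause is uncertain. ROHF errors are typically as large as your intended shifts, with no established sign, so they could hide or mimic a methyl effect.

Adopt UHF for the counterpoise-corrected reference term. A restricted determinant is needed solely for dispersion, which you can compute with quasi-restricted orbitals. Please commit to reporting ⟨S²⟩ for each complex and cation, adding ROHF and quasi-restricted totals if contamination proves strong (a deviation near 0.2 merits attention), and to checking one representative complex against CCSD(T).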